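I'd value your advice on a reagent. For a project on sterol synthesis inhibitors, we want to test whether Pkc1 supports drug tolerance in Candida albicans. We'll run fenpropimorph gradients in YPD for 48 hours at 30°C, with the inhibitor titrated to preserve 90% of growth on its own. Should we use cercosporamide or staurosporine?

Toxicity from the inhibitor alone needn't trouble you, given that titration. Whenever a probe accompanies a drug, though, I ask whether it might counteract that drug and hide a real dependence. This requires an incompatible pair. Cercosporamide and terbinafine appear to be one, possibly through inactivation: sensitisation can be missed, and hypersensitive mutants are reportedly protected. For terbinafine, I would send you to staurosporine.

But compatibility belongs to the individual drug, whatever pathway it targets, and your wells contain fenpropimorph, which cercosporamide is known to enhance. You can therefore take advantage of its greater selectivity. Use cercosporamide at your titrated dose, normalise each series to its antifungal-free control, and compare the concentrations giving 80% inhibition as usual.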